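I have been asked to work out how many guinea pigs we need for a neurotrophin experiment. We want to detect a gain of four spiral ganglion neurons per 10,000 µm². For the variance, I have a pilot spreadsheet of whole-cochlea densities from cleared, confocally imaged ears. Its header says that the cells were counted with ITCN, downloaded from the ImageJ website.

That download reportedly runs at a fixed threshold of 0.0 and finds about 1.6 times the manual count. If the standard deviation scales likewise, I would request roughly two and a half times too many animals. I will recount with the UC Santa Barbara version at threshold 0.1. Failing that, I will confirm that our copy lacks a threshold field and multiply each density by 0.63 before estimating the variance. That factor is rough and thinly supported, so blind hand counts from every turn should check it before I order animals.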